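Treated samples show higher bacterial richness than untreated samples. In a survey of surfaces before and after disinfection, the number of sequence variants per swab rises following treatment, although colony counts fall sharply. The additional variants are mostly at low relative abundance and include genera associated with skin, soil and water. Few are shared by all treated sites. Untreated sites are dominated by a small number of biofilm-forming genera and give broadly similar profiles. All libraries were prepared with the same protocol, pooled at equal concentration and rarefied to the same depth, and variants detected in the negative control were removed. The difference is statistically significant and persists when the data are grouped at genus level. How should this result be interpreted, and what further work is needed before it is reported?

The rise in richness is most likely an artefact of low biomass. Disinfection removes the dominant organisms, so trace DNA from reagents, swabs, handling and dead cells takes a larger share of the reads. Equal pooling and rarefaction conceal the difference in load. Minor reagent contaminants, at about one copy per PCR or fewer, enter reactions at random, so they differ between swabs and one negative control misses many. Neither significance nor genus-level grouping excludes this bias.

Before reporting, the following work is needed:

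1. Measure 16S copies per swab by qPCR in the existing extracts and control. This is the quickest test, as richness rising when load approaches blank levels points to background.
2. Dilute several untreated extracts to the treated concentrations and resequence them. If richness rises, low input alone can produce the result.
3. Sequence several field swab blanks and extraction blanks, plus the disinfectant, wipes and neutraliser. Reanalyse the unfiltered data with decontam, since blanket subtraction can remove genuine taxa. If blanks split before PCR share a dominant contaminant, check whether the rise survives omitting variants below roughly 20% of its abundance in each swab.
4. Amplify treated extracts in duplicate, and trust only variants that recur and exceed blank levels in absolute abundance.

Variants that pass may be rare residents unmasked by treatment or newly deposited cells. Claims of survival or recolonisation would need culture and a time course.

If no further work is possible, report that disinfection reduced culturable load, and that richness could not be compared reliably.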